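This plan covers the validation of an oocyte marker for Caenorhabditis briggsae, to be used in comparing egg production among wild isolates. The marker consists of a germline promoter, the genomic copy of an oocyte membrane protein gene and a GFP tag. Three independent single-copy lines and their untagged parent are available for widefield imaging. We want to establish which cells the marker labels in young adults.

We will predict expression from the entire construct, since the promoter alone can miss tissues. In C. elegans, comparable germline constructs can also be expressed in the intestine, possibly through GATA-factor sites in native introns. Whether this extends to C. briggsae needs checking.

We will scan both intron strands for leads and image whole animals, including long exposures. Before attributing gut fluorescence to granules, we will subtract the mean of identically imaged, age-matched untagged animals. A GFP-specific excess beyond control variation, recurring across lines, will count as probable expression.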